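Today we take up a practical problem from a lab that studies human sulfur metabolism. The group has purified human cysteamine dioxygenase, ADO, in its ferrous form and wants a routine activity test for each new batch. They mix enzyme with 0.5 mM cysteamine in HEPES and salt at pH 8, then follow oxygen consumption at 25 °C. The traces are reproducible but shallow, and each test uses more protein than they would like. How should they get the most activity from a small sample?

The first thing to try is a great deal of glycerol. You might expect a viscous solvent to slow an enzyme, but mouse ADO works about seven times faster in 55% glycerol when cysteamine is well below KM, and two to three times faster at saturation. Glycerol seems to encourage cysteamine to bind the iron productively, through its amine as well as its thiolate. Plain buffer forfeits that gain, and a few percent glycerol recovers little of it.

The evidence is limited to the mouse protein, so our group must test the human enzyme before relying on this.

First, prepare 1 mL reactions at 0, 40 and 55% glycerol by volume, using 0, 500 and 688 µL of an 80% stock. Reduce those amounts for any glycerol arriving with the enzyme. Give each reaction 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl, then add water, leaving room for enzyme and substrate.

Second, keep the mixture simple. Sucrose, PEG-200 and bovine serum albumin inhibit mouse ADO, so another thickener or a carrier protein is likely to hurt. Check any reductant or chelator separately.

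Third, mix thoroughly and equilibrate with air at 25 °C. Glycerol slows oxygen transfer, so aerate gently until you close the electrode chamber, and throughout any open incubation.

Fourth, add equal amounts of ferrous enzyme and start with fresh cysteamine at the working concentration of 0.5 mM. Measure initial rates and subtract an enzyme-free control for each mixture. When planning with v = kcat[E][S]/(KM + [S]), count only ferrous protein.

Finally, measure hypotaurine, because oxygen can disappear without making product. If you use mass spectrometry, dilute the samples and calibrate at each glycerol level, since ionization changes. Adopt whichever condition makes product fastest, and hold its glycerol content constant for every future batch.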